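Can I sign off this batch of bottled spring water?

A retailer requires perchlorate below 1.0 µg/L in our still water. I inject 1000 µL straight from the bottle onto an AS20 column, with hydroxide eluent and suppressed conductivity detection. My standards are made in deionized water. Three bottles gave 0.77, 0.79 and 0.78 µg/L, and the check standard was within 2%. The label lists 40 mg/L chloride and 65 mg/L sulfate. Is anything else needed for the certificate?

Best answer: Hold the certificate, because this batch may exceed the limit. In such a large injection, ordinary minerals produce a broad peak whose tail distorts perchlorate. Near 1 µg/L, readings can fall 30–50% short, and larger injections and lower concentrations increase the loss. Agreeing bottles and a clean check standard cannot expose it.

Labs have had mixed results, so test your own system. Add 1.0 µg/L to a perchlorate-free water of similar mineral content and calculate:

Recovery = spiked-water peak area ÷ area of an equal deionized-water standard.

Then divide your result by that recovery. Any recovery below 78% puts your batch above the limit.

Repeat at 500 and 750 µL, including a higher spike, and choose a volume with adequate sensitivity and 85–115% recovery. If none qualifies, remove the major anions with barium/silver/hydrogen-form cartridges, and validate the cleanup with treated blanks and low spikes.

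Meanwhile, record a probable exceedance awaiting confirmation by matrix-matched calibration or mass spectrometry.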